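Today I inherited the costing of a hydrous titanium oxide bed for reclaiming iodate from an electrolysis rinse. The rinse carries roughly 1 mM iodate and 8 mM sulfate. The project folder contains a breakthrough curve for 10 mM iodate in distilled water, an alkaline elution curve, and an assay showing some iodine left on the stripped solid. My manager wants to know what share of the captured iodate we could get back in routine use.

Most people would start by dividing the eluted amount by the bound amount in that folder and putting the answer in the budget. I don't think that number can represent our rinse. On hydrous zirconium oxide, concentrated pure iodate leaves roughly a sixth of the load resistant to alkali, yet dilute feed containing sulfate usually strips almost completely. The residue changes with loading conditions. Treating it as a fixed amount per gram is especially misleading, because being hard to empty does not mean that a site fills first.

I can't assume titanium oxide behaves the same way, but I have good reason to measure before rejecting it over that residue.

First, and above all, I'll load fresh material with the real rinse at its own pH and our intended contact time. A chloride or nitrate solution would be no substitute for one containing our sulfate.

I'll collect fractions until the outlet concentration C settles at the inlet concentration C₀. With fraction volume ΔV and sorbent mass m, uptake is q = Σ(C₀ − C)ΔV/m. Any negative terms stay in, since sulfate may push previously captured iodate back out.

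After a short rinse, I'll pass 0.1 M NaOH until hardly any more iodate emerges. Recovery is the total released divided by qm. If that falls short, I'll have solid from a parallel bed assayed for iodine before calling the difference retained.

Then I'll rinse, recondition with 0.1 M HCl until inlet and outlet pH agree, and reload. Several cycles will show whether this oxide tolerates the treatment and regains its uptake. Cycle one gets its own line in the report, because fresh material may release less.

The idea that sulfate blocks irreversible binding is only plausible, even for zirconium oxide. If we need the cause, I'll load at 1 and 10 mM iodate with and without sulfate and strip all four alike. For the budget, I need only the repeat-cycle capacity and recovery measured with our rinse.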